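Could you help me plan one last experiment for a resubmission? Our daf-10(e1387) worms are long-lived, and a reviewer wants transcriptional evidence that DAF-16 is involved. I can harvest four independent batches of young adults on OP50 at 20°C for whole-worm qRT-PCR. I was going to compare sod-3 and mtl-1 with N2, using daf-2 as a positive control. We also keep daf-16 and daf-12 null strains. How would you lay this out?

Give most of your wells to genes that DAF-16 turns down. At this age, daf-10 animals are expected to have ordinary sod-3 and mtl-1 levels despite needing daf-16 for most of their longevity, so your current design could hand the reviewer a misleading negative.

Add dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, and look for roughly a quarter to a half of N2 expression. Keep your original pair and the daf-2 control. You can try sodh-1 as an induced marker, though it is less certain.

Normalize to several reference genes, take −ΔΔCt as the log2 fold change, and report one mean for each direction. Keep the lawns identical, since many of these genes respond to bacteria.

Start crossing daf-10 into both nulls now, because repression of several markers needs DAF-12. Compare each double with its own single null. Claim DAF-16 dependence only where the effect weakens without daf-16 and a two-way ANOVA on ΔCt shows a significant interaction.

The panel rests largely on one allele and age, so move to RNA-seq if yours stays flat.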